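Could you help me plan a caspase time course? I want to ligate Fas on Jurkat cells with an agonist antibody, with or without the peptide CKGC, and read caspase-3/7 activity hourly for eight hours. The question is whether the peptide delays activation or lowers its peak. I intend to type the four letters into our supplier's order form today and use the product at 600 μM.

Change the order first. Four letters alone usually buy a peptide with free ends, and that form of CKGC is reported to damage cells severely. Your dose belongs to capped, dithiothreitol (DTT)-pretreated CKGC, which protects at least one human T-cell line against Fas. A harmful stock would mix its own injury into your caspase curves.

Request N-acetylation and C-amidation, and check that the certificate lists both. Get the capped serine version as your inactive control. Incubate each with DTT in water for 30 minutes at 37°C. The nominal DTT levels, 4.5 μM in that incubation and 0.2 μM in culture, are so low that the unit may be mistaken, so record what you use and match it across wells.

Run vehicle and both peptides with and without antibody, adding ATP and dead-cell readings at the end. Should anyone offer you uncapped material, first test it alone at 10–600 μM for eight hours, requiring about 90% of matched vehicle viability or better at your dose.

Today, order the two capped peptides.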